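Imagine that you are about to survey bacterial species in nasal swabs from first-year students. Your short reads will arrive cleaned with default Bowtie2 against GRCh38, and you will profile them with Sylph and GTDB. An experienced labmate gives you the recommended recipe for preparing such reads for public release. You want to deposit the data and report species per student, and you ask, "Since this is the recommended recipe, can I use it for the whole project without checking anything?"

You can rely on it as your deposition filter. For counting species, you have to check.

The recipe is to run Bowtie2 with `--very-sensitive-local` against T2T-CHM13, feed in the mates as unpaired reads, and throw out both if either one aligns. Expect it to leave something like a quarter as many human reads as default GRCh38 filtering. The reference matters, because even strict filtering against GRCh38 can leave enough to reveal a student's sex. Still, don't promise anonymity. Rerunning the same filter and finding nothing would be a circular test.

Now, what happens to your bacteria? With exactly your kind of data, that second pass takes away about two-thirds of the species that Sylph reports in a sample. Shannon diversity goes down and evenness goes up. Going back to GRCh38 won't help, since the strict pass does this with either reference. And you could easily overlook it, because the overall composition stays nearly the same and viral simulations show next to no loss.

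So before you analyse diversity, pick 5 to 10 of your default-cleaned samples and refilter them. Profile both versions with the same database and options, and put the species counts side by side.

If they drop, resist calling the bigger number the truth. Perhaps you lost real, scarce bacteria, or perhaps you lost mistaken calls produced by leftover human DNA. Neither account is proven. The first thing to try is mapping the rejected reads to T2T-CHM13 and to a few of the lost species. Do they match the bacteria better, and do they fall all across those genomes? Only two yeses justify preferring the default-cleaned files for diversity.

Deposit the strict files, run this small check, and then compare students under a single filter whose settings and reference you print with every count.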